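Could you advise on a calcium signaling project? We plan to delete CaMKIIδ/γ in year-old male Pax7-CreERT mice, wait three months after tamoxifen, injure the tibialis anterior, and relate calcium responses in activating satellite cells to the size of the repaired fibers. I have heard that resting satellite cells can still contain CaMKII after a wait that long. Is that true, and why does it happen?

Yes, CaMKII can remain in quiescent satellite cells three months after tamoxifen. Slow protein turnover is one candidate explanation, alongside cells that escaped recombination and other cell types in the sample.

Check your older males directly. Measure recombination and protein in freshly sorted, uncultured cells from uninjured and once-regenerated legs, alongside controls. Fix poor deletion or purity first. If CaMKII is already absent, injure once. If it survives efficient deletion and drops only after repair, pilot a preparatory injury against your present design, taking your measurements after a second injury eight weeks later.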